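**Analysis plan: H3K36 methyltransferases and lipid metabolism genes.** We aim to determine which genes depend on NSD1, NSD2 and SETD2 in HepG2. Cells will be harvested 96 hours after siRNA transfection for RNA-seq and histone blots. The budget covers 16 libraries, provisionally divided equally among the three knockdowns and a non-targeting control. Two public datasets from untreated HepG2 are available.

**Eligibility.** Baseline expression will decide the allocation. We expect NSD1 to fail, since its mRNA in HepG2 is at most about 1% of TBP. Sequencing that arm would probably mislabel off-target changes and noise as regulation. Reported knockout phenotypes remain unexplained and will not qualify it.

In both datasets, we will scale each target to parts per million of the protein-coding total, flagging values under 1. We will then assay our stock beside an expressing line by western blot and RT-qPCR, recording raw Ct values and including controls without reverse transcriptase. Undetectable targets will be dropped. A correctly sized band lost on knockdown will preserve an arm.

**Allocation.** If only NSD2 and SETD2 qualify, we will sequence four replicates each of the control, both single knockdowns and the double, at constant total siRNA.

**Interpretation.** Before sequencing, we will verify depletion and blot each mark against total H3. Key genes will require independent siRNAs or rescue. NSD2 depletion may matter more without NSD1, so its targets will need retesting in cells expressing both.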